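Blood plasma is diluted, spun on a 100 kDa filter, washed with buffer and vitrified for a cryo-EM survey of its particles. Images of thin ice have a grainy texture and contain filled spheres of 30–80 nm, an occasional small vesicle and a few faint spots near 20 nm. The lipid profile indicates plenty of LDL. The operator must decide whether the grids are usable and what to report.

Question 1. Why is LDL so hard to find?

Even after washing, the filter retains immunoglobulins, fibrinogen and some albumin. These overlap LDL in projection and obscure it, despite its abundance.

Question 2. Should the grids pass?

Yes, because thin vitreous ice with discernible VLDL is sufficient. Expect graininess and only occasional vesicles, and label 18–25 nm candidates as putative LDL.

Question 3. Would a 35 nm size exclusion column reveal the LDL?

No. It clears the background but also depletes LDL. To size LDL, pilot density ultracentrifugation or use NMR.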